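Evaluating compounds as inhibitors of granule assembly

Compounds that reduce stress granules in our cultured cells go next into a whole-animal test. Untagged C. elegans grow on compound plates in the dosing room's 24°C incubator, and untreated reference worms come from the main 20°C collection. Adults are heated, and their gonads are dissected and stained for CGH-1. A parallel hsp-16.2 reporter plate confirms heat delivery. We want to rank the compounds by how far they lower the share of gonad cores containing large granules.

A quick ranking from this arrangement would make even an inert compound look potent. Growing up at 24°C is enough to remove nearly all large heat-induced core granules. The false hit would also look selective, because oocyte granules and reporter induction remain intact.

1. **Move the whole assay to 20°C from hatching onward.** Keep compound and vehicle plates well fed in one incubator, and record its true temperature. Moving everything to 24°C would match the groups but leave little to inhibit. Last-minute cooling cannot be assumed to help.
2. **Keep CGH-1 staining as the readout.** It avoids the silencing that leads people to grow germline transgenics warm, although untagged worms are just as subject to the rearing effect.
3. **Collect mid-L4s roughly two days after L1 plating, then allow 18–20 hours at 20°C.** Stage by anatomy, since compounds can slow development.
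4. **Heat sealed, seeded plates for three hours in a 31°C bath.** Retain unheated plates for each treatment to establish its baseline.
5. **Dissect and fix without delay.** Granules fade over some four hours, so waiting mimics inhibition.
6. **Assign cores to large, small or absent classes.** Fix the size boundaries beforehand on stressed and unstressed worms grown at 20°C. Disregard P granules around nuclei, and list oocytes separately because they behave differently.
7. **Rank compounds only if the vehicle group responds.** Look for large granules in around nine tenths of heated animals and hardly any unheated ones. An oocyte-only response calls for checking rearing history and tiar-1 genotype before changing the heat dose.

Support for the rearing effect is limited to one heat regimen, so include a vehicle plate from the dosing room once to gauge it here. Measure embryo viability directly if protection matters, because worms lacking large core granules can still recover well.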